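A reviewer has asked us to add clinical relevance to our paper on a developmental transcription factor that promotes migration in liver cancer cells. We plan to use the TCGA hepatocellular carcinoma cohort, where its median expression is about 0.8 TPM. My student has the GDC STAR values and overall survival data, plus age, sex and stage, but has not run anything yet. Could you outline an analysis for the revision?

Write down today that STAR is your primary source, then have your student fetch the legacy RSEM matrix from UCSC Xena as well. For a transcript this scarce, accepted pipelines sometimes correlate at just 0.4 or so. Your clinical claim could therefore hold with one download and disappear with another, and a lone hazard ratio would give readers no warning.

Build one table of patients whose primary tumors appear in both sources. Xena's values are already logged, so leave them as they are. Summarize agreement using Spearman's correlation, Pearson's correlation and the percentage falling in the same half of both distributions. Evidence on how often genes disagree is sparse, and yours may agree well.

For each expression column, subtract its mean and divide by its standard deviation. Enter each as a continuous predictor in its own Cox model, with the same patients and the same adjustment for age, sex and stage.

Send the reviewer both estimates, their intervals, the releases and the agreement. Comparable effects support robustness to this processing choice. Conflicting conclusions should be reported as processing-sensitive, with STAR still leading.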